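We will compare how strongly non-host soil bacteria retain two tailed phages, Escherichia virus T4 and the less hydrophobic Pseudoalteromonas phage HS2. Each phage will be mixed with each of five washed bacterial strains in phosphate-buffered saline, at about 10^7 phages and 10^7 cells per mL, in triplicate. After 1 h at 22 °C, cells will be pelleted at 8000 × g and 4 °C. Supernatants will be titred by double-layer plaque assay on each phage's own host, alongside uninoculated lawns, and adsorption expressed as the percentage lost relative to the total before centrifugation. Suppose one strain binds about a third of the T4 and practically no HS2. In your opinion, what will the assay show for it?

The assay counts any phage missing from the supernatant as adsorbed. With no cell-free tube in the design, it is worth asking whether clumping or sedimentation could produce a loss comparable to a third.

Clumping is unlikely to do so. At 10^7 per mL, even particles that stuck at every collision would take roughly hours to halve in number. Tailed phages are generally negatively charged and remain dispersed in neutral saline, so only a small fraction of collisions should stick, even for the more hydrophobic T4.

Sedimentation is also limited. A particle as large as T4 moves very roughly 0.3 mm per minute at 8000 × g in cold buffer. The few minutes needed to pellet bacteria would therefore shift it a millimetre or two in a column a few centimetres deep, leaving the great majority suspended. Collecting free phage efficiently takes a much longer or harder spin. An ordinary cell spin might add a few percentage points of loss to both phages, which is comparable to plaque-counting error and well below the difference in question.

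Because the strain is a non-host, no progeny will replace the bound particles, and titring each phage against its own total cancels differences in plating efficiency.

The assay should show roughly 33% adsorption for T4, with about two thirds remaining in the supernatant, and a value near zero for HS2. It will correctly identify this strain as retaining T4 more strongly.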